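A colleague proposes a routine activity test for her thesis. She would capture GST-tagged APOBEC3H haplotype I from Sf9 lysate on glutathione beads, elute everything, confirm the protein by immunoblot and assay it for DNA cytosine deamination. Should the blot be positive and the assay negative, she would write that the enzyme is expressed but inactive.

Eluate is fine for her blot, but it cannot support that conclusion. This insect-cell fusion is active on the beads and shows no detectable editing after elution, though why remains an open question.

She should reserve washed beads and use them immediately, because refrigeration lets their activity fade. After two hours with fluorescent single-stranded DNA bearing one thymine-preceded cytosine, uracil DNA glycosylase and mild alkali will reveal editing as a shorter band on a denaturing gel. Her thesis should report that bead assay, with inactive E56A beads and uracil-containing DNA as controls.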